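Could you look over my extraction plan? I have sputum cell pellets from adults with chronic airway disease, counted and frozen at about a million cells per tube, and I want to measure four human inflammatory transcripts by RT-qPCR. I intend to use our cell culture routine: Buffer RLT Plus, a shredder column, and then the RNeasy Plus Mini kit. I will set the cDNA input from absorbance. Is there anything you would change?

The usual routine homogenises human cells, but it can leave substantial bacterial DNA in sputum RNA. Tough bacteria probably survive both buffer and shredder, so the gDNA eliminator column cannot capture their DNA. That DNA inflates absorbance, and you add less RNA than intended, however specific your primers are. Removing it afterwards can take several DNase rounds, which degrade RNA.

Break the bacteria before the column instead.

1. Add 350–600 µL of RLT Plus per million cells, allowing for liquid the beads will retain.
2. **Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads.**
3. Centrifuge at 12,000 × g for 1 minute.
4. Pass the supernatant through the gDNA eliminator, and purify RNA from the flow-through without DNase.

Support for this is limited to a little work in stable COPD, so first process split samples with and without beads. Run universal bacterial PCR on the RNA without reverse transcription, including a no-template control because polymerases can carry bacterial DNA. The bead-treated portion should give no band.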